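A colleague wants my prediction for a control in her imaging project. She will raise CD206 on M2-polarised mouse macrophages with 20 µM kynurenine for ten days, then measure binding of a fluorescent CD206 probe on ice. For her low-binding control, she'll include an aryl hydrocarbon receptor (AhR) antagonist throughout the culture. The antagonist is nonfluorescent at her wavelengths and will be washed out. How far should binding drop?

Optical interference would be most people's first thought, but a washed-out compound that doesn't fluoresce there is no concern.

The control depends, though, on shutting off a slow response to a metabolite by occupying its known receptor. If cells first rebuild the metabolite into another signal, that signal can go round the blockade. The antagonist may do its job perfectly and leave the phenotype standing.

Her macrophages have ten days to make quinolinate from kynurenine. I therefore suspect that CD206 will stay up, and she might take the persistent binding to mean that a good probe is nonspecific. I can't give her a number, since AhR's contribution in these cells is unsettled.

I'll tell her that the likely inducer is quinolinate, thought to act by way of NMDA receptors, Foxo1 loss and PPARγ, and that she should test conversion before relying on any receptor drug. She needs vehicle, kynurenine and quinolinate wells, with the metabolites at 20 µM, each with and without the kynurenine 3-monooxygenase inhibitor UPF648. She should confirm reduced quinolinate by mass spectrometry and measure CD206 independently with an antibody. I expect kynurenine plus inhibitor to lose the increase and quinolinate plus inhibitor to keep it. If so, those two cultures give her lower and higher CD206, with the same drug present, against which to judge the probe.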